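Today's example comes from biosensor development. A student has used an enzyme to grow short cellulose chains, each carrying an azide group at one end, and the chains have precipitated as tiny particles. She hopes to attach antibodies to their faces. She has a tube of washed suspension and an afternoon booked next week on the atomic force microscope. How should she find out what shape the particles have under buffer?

The surface beneath a cello-oligomer particle can change its apparent shape while barely changing its height. Nitrophenyl-tagged versions look like stiff sheets on hydrophilic mica, yet form soft, blurry rounds on graphite. Checking thickness alone would miss this. She should therefore start with freshly cleaved mica, dry a 4 mg/mL aqueous suspension on it overnight, rinse, and rehydrate for gentle tapping. Skipping the drying is untested. Because the evidence is thin and concerns another end group, she should first put one batch on both surfaces and see which outlines survive rescanning.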